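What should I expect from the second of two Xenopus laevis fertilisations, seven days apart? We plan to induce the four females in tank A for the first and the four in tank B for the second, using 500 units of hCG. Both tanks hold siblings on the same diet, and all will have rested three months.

Best answer: Two collections close together raise the question of whether a source is being reused, since a repeat harvest can match the first in size without working as well.

A female induced again after a week lays about as many eggs, but they probably fertilise less well, so people budget for two-thirds of her earlier cleavage proportion. Nobody knows why, but it does require that she ovulated the week before. Your tank B females won't have.

Expect broadly similar egg numbers and cleavage in both weeks, with the usual wide scatter among clutches. Set out the same number of dishes, inseminate the same number of eggs, and score cleavage as you normally would.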